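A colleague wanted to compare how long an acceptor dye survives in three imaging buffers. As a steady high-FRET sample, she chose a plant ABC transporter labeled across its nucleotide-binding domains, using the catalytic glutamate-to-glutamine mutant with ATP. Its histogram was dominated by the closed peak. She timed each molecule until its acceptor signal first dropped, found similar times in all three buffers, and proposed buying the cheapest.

Her times may reflect the protein opening. This mutation holds some transporters closed for tens of minutes and others no longer than wild type, and a histogram cannot distinguish them. She should record the mutant, wild type with 1 mM orthovanadate, and untrapped wild type, all with saturating Mg-ATP and substrate. Because vanadate can also fail, each needs its closed fraction and dwell time measured in long, low-power movies. Reversible FRET drops count as openings, and irreversible losses count as bleaching. She should use a trap only if it clearly outlasts untrapped protein. Otherwise, she should divide bleaching events during closure by total closed time.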